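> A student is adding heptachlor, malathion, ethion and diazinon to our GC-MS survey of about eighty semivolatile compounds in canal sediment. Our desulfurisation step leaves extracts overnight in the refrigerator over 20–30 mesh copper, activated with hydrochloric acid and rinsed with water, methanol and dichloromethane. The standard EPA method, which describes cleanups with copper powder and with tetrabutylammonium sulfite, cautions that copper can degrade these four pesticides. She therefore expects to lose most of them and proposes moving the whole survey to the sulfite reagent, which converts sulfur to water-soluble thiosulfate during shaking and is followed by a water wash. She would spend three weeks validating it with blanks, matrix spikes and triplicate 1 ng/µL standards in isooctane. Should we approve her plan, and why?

The proposal rests on a predicted low recovery that nobody has measured. For copper to produce that number, each pesticide must reach the metal surface and react there quickly enough for most of it to disappear before the extract is removed. The loss therefore depends on area, surface condition, temperature and time.

The caution is chemically credible, since copper can dechlorinate some compounds and attack sulfur-containing phosphate esters. However, the method describes powder, whereas this laboratory uses 20–30 mesh grains, roughly 0.6 to 0.85 mm across. Compared with a powder of, say, 50 µm, these offer around fourteen times less area per gram. Refrigeration should slow the reaction further, and sulfur from the sediment will coat part of the surface with sulfide.

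Against that, overnight contact is much longer than a brief shake, and acid activation exposes reactive metal. Residual acid could also harm diazinon, though the successive rinses make this unlikely. Losses remain a real risk, but the warning does not establish their size under these conditions. Acceptable recovery seems somewhat more likely than wholesale destruction.

Switching has its own route to a low number. Sulfite is a nucleophile, and the aqueous shaking and wash could degrade susceptible compounds or remove polar ones from among the eighty already surveyed. Her validation might detect this, but even a flawless three weeks would never show that the change was necessary, and it would complicate comparison with earlier survey data.

The deciding measurement takes one night and a short instrument run. She should spike the four pesticides at a realistic level into sediment extract in the usual solvent, and carry triplicate portions through the refrigerator step with and without the usual copper. A low-sulfur extract is the appropriate choice, because it leaves the metal most exposed and allows the untreated portions to be injected.

The plan should not be approved yet. If all four meet the survey's recovery limits, add them and keep the copper. If any fails, validate sulfite on a separate aliquot for those compounds alone, leaving the established survey as it is.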